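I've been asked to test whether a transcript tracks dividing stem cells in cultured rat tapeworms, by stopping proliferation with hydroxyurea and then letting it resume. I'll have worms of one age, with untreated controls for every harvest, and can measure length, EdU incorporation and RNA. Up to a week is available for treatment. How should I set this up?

Ageing in culture is the obvious worry, but the matched controls account for it.

What bothers me is needing the cells to work normally after I've suppressed them for days. Sustained interference can become lasting damage. Removing an inhibitory receptor subunit from adult mouse hypothalamic neurons first excites them, but can later kill them, probably through overexcitation, so a signalling experiment becomes a lesion.

My stem cells could likewise be gone or disabled by harvest. I would see no rebound and wrongly reject the transcript.

Juvenile liver fluke give me reason to check. Seven days of 25 mM hydroxyurea can't be treated as reversible there: three days after washout they are growing, but EdU-positive nuclei remain scarce, so stem-cell transcripts should stay low. I don't know the tapeworm's tolerance. I'll pilot lower concentrations, shorter exposures and longer washouts, renewing the drug daily and pulsing EdU for the last 24 hours of each phase. I'll choose the mildest treatment that suppresses labelling, and require rebound only if labelling returns, whatever length does.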